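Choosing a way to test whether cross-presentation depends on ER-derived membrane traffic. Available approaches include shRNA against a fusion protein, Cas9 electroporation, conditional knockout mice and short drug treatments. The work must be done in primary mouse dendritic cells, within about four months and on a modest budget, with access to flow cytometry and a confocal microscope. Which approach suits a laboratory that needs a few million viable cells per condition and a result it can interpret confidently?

I'd electroporate Cas9 ribonucleoproteins into fresh marrow, then differentiate it for seven to nine days in GM-CSF or Flt3L. This is affordable, gives the protein time to disappear, and one mouse usually supplies several conditions.

Target Sec22b with two separate guides and a non-targeting control, starting with two million cells, 60 pmol Cas9 and 120 pmol guide per cuvette. Confirm loss by western, then measure OT-I responses with uptake, viability and SIINFEKL titration controls. Use the confocal to check ER recruitment to phagosomes. Also stain the aminopeptidase IRAP and syntaxin 6, since Sec22b knockdown may deplete their storage endosomes, which could impair cross-presentation independently of ER delivery. Whether knockout does this is uncertain.

Conditional knockouts are better only if the mice are already available. Without an electroporator, use shRNA with rescue, because Sec22b hairpins can have misleading off-target effects. Keep drugs as supporting evidence, since brefeldin A also blocks MHC I export.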